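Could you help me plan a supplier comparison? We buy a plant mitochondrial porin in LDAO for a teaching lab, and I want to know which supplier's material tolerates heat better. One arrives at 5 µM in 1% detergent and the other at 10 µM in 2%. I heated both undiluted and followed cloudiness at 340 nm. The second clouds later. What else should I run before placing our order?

An aggregation midpoint depends on the absolute concentrations of protein and detergent, even when their ratio is identical. Doubling both can delay clouding, apparently because the added detergent protects more than the added protein harms, even with micelles already plentiful. Your suppliers could be selling equivalent material.

First dilute the stronger product twofold with detergent-free buffer, make sure the buffers match, and rescan both at 1°C/min.

Then use one product to make two series, concentrating stock as needed and checking the final detergent level. Hold LDAO at 1% for 5–25 µM protein. Separately, scale both from 2.5 µM and 0.5% to 20 µM and 4%. You need both because the first midpoint trend may fall while the second rises.

Check folding by circular dichroism and look for oligomers before heating. Subtract matching detergent blanks, fit sigmoids, and compare suppliers at one dilute, well-folded condition with complete transitions and linear trends.

Evidence for this behavior is limited to one barrel in LDAO, so let your series establish the direction and size for your porin.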